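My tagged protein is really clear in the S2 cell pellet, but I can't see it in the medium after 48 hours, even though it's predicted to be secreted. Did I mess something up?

Probably not. My best bet is that the medium is too dilute. If you lyse the cells from a 2 mL culture in 100 µL and load equal volumes of lysate and medium, the pellet gets a twentyfold advantage.

Precipitate 1 mL of cleared medium with 10% TCA, wash with cold acetone, and run it beside the same fraction of the pellet. If the medium contains serum, use tag affinity beads instead, since albumin will overload the lane. Also spike a little lysate into untransfected conditioned medium and process it identically. Losing the spike points to recovery or degradation, while recovering it points to poor secretion.

If concentrating doesn't reveal it, I'd consider these, in order:

- It may be too early, especially if the 48 hours is counted from transfection. Sample three to five days after transfection or induction, while viability is still high.
- The construct may be at fault. A tag ahead of the signal peptide can block targeting or be cleaved off with it. Put it after the cleavage site or at the C terminus. If the native signal works poorly, swap in the Drosophila BiP signal.
- The protein may be stuck in the ER, through overexpression or a missing partner. Costaining with an ER marker will show this. Try less DNA or inducer, or coexpress the partner.
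- It may be secreted but stay on the cells. Stain unpermeabilized cells, and check for a predicted transmembrane segment or GPI anchor. Heparin at around 100 µg/mL can release proteins bound to surface proteoglycans, while an anchor needs deleting.
- The tag may be clipped off. Try an antibody to the protein itself, or move the tag.

If you use a His tag, dialyze the medium before nickel capture, because medium components and copper interfere. Include a known secreted protein next time too. If that gets out and yours still doesn't, try individual domains or another cell line.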